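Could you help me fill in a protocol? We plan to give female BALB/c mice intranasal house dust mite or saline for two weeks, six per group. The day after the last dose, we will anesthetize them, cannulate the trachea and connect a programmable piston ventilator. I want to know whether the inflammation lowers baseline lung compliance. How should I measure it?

You are asking for one number from a curved relationship that also depends on history. In any such system, the starting state and the span of the test determine which differences show up.

Routine lung maneuvers begin at a set pressure, at which inflamed and healthy lungs need not hold the same amount of air. That is probably part of why they see so little here: expect a deficit of about 3% by oscillometry, or 6% by partial pressure–volume loops. With six mice per group, you would probably call the lungs normal.

Use a full-range loop from degassed lungs, where the deficit is about 35%. Do it last, since it is terminal. Under deep anesthesia, give pure oxygen for about five minutes and occlude the airway for five more. Inflate slowly to 40 cmH₂O, deflate to −10, and take compliance from the deflation slope at around 3–7 cmH₂O, using one window for every mouse.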